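Biotin tagging is meant to recover the proteins of one cell type from fixed tissue. Sections used to check the tagging with an avidin-based stain are often discarded, in case avidin blocks recovery. Yet those developed with Deep Space Black give profiles like unstained sections, probably because hot detergent unfolds avidin while the biotin stays attached.

Another assay counts membrane vesicles by detecting two surface proteins on one particle. Tween-20 might be expected to abolish the signal by breaking the vesicles, but can raise it, probably because the pieces still bear both proteins. In each method, the detected feature endures processing that seemed certain to defeat it.

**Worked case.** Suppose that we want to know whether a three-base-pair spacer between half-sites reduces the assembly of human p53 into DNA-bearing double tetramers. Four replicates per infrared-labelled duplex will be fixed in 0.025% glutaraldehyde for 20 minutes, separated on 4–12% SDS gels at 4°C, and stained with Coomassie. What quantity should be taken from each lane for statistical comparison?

The design follows a proxy, as though the label of interest could not outlast the separation. Such assumptions tend to undervalue signals that are anchored or enclosed. The duplex corresponds to the biotin or the paired markers, although no common mechanism is implied. Because p53 forms ladders without DNA, measuring only Coomassie would count empty assemblies with loaded ones, and could hide the spacer's effect.

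Although glutaraldehyde reacts poorly with duplex DNA, mildly fixed p53 retains the probe in these gels, by unknown means. Each band can therefore report both its size and whether it carries DNA. Load without heating, scan the dye before staining, and overlay the images. For each lane, divide the double-tetramer dye signal by that of the single tetramer, near 260 kDa. Expect about 0.6 with adjacent half-sites and 0.25 or less with the spacer. Compare the four ratios per duplex, without converting them into affinities, since the fraction of DNA retained is unknown.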